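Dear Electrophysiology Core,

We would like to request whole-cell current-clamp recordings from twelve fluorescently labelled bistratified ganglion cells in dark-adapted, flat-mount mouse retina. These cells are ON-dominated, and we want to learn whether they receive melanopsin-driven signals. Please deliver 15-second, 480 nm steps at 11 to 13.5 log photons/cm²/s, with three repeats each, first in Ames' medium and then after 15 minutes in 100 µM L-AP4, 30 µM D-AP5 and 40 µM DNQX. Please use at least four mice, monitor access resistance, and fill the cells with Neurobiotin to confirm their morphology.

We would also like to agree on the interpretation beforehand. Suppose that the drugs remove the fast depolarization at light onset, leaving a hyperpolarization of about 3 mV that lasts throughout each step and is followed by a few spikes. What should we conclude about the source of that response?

A 3 mV hyperpolarization takes very little current. Assuming an input resistance near 200 megohms, it needs about 15 pA, whereas intact synaptic responses can reach hundreds. A pathway that was 95% blocked could therefore produce it, so I hesitate to equate survival in these drugs with melanopsin.

The ON pathway should be well suppressed, because 100 µM L-AP4 is far above what mGluR6 requires, and losing the fast depolarization shows that the drugs reached the outer retina. The OFF pathway is less secure. DNQX competes with glutamate, which photoreceptors release continuously in darkness, and many mouse OFF bipolar cells use kainate receptors that 40 µM may not silence, although labs differ on whether any OFF response survives this dose. Light would then withdraw a small remaining excitation, hyperpolarizing the ganglion cell, and its return at light offset would trigger spikes. That matches your description, and a bistratified cell may well have dendrites placed to receive such input, normally masked by its ON response.

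Your intensities do not separate the possibilities, since 480 nm light across this range drives rods and cones as well as melanopsin. Timing is more telling. Near threshold, melanopsin takes seconds to act, and after bright steps it lingers for many seconds. A response confined to the step, even at 11 log photons, fits it poorly.

The sign also argues against intrinsic melanopsin or direct electrical coupling to a melanopsin cell, as both should depolarize. Melanopsin could drive an inhibitory amacrine cell through gap junctions, with rebound spikes afterwards, but I would expect that inhibition to build and fade slowly. Recording drift would not repeatedly follow the light, and your access monitoring covers it.

I would agree beforehand to read this result as probable residual rod or cone signalling through the OFF pathway, and not as evidence of melanopsin input. I am fairly confident, though it would not exclude a weaker melanopsin contribution. In cells showing the response, I would add one final application of the kainate antagonist ACET with a higher DNQX concentration, expecting both the hyperpolarization and the offset spikes to disappear.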